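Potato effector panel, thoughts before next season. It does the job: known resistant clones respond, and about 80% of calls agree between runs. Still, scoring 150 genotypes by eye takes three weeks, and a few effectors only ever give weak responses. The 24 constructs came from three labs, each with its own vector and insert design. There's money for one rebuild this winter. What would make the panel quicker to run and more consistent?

I'd spend the rebuild on putting all 24 into one binary vector, with the same promoter, start context and Agrobacterium strain. Mixed designs could well explain the weak responders.

- Audit the inserts first, especially for signal peptides, and keep boundaries that work well. Cytoplasmic effectors such as RXLRs should usually lack theirs, since secretion can weaken recognition by NLRs. Apoplastic effectors need one, ideally the same plant leader throughout.
- Overtrimming might also explain a weak cytoplasmic effector, so order those few both full length and trimmed. If predictors disagree or the signal peptide exceeds about 30 residues, add cuts five or six residues apart, starting near 20.
- Test old against new on known responders and nonresponders this winter. If any stay weak, check the allele and blot a tagged copy, as some recognition is simply weak.
- Standardise on plants four to five weeks old, an OD600 of about 0.2 to 0.3, and three plants per genotype. Include empty vector and a positive such as R3a with Avr3a KI, so poorly transforming genotypes aren't called negative.
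- Replace live scoring with barcoded photographs on a fixed day, around day four or five. Measure the dead fraction of each patch in Fiji, calibrate against your eye scores, and review only borderline calls. This should save the most time. Red fluorescence imaging is better for weak responses if you can borrow an imager.

Before ordering, see where the 20% disagreement falls. Clustering by effector points to constructs, by date to conditions, and by genotype to transformability, where PVX delivery is a useful fallback for PVX-susceptible clones.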